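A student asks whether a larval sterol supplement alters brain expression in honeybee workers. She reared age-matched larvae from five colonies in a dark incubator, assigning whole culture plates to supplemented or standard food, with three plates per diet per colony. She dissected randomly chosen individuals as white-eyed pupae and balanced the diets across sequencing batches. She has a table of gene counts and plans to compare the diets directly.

Fit expression ~ diet + batch, with plate nested in colony as random effects. Each term follows from how the counts arose. Relatives share a colony background, plate mates share food and handling, and libraries prepared together share technical variation. Because food was assigned by plate, plates supply the replication.

Adults caged for eight days would need another term. They diverge into nurse-like and forager-like workers, which shifts a treatment contrast by roughly the expression gap between states multiplied by the difference in forager-like proportions. Cuticular hydrocarbons are then used to identify each adult's state before sequencing.

Her samples are pupae at a single stage. Nursing and foraging states arise only in adults, so that product is zero and her direct comparison is sound.

She should filter out weakly expressed genes, normalize library sizes, fit the model to each gene, and control the false discovery rate across the diet tests. The diet coefficient then estimates the supplement's effect on the pupal brain, without any chemical classification.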